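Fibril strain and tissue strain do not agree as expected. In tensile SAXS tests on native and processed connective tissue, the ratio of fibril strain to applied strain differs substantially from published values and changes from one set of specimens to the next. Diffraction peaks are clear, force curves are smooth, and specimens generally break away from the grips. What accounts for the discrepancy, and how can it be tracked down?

The likeliest cause is that applied strain differs from the tissue strain at the beam. Grip travel includes machine compliance and slip, even with smooth force curves and central breaks. A ratio well below one is normal, but a shifting ratio suggests these causes, in order.

1. Grip displacement overstates local strain by an amount that depends on specimen length, stiffness and clamping. Film two marks bracketing the beam and use their separation instead.
2. The zero or fitting range varies. Slack and crimp absorb extension with little fibril stretch, so use a common preload stress and preconditioning, and compare slopes in the linear region.
3. Hydration or timing differs. Drying shortens the D-period and fibrils relax during holds, so test immersed, with a fixed strain rate and exposure delay.
4. The difference is real. Processing, age and fibre orientation all change load sharing, so match the anatomical site and cutting direction.

First replot existing data as fibril strain against stress. If nominally identical sets now agree, suspect the tissue strain measurement. If not, compare unloaded D-periods and arc widths for hydration and alignment differences.

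Then test three to five marked specimens per group in one session, using a fresh spot for each exposure. If differences persist, report them against matched native controls, and compare only with papers that used similar tissue, rates and strain definitions.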